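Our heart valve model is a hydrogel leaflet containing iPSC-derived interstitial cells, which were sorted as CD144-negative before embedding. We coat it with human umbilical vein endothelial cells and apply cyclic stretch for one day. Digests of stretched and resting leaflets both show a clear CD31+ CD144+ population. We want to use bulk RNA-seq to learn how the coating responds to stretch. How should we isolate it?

A bulk profile arises by pooling RNA from every cell in the collection tube. If the gate admits two endothelial subtypes with similar RNA content, a gene's measured level is about M = (1 − f)E + fV. Here f is the vascular fraction, and E and V are the endocardial and vascular levels.

This matters when endothelium is produced by an iPSC endocardial or valve protocol. Both subtypes then carry CD31 and CD144, so approaching E requires collecting LEPR+ CLDN5− cells and excluding CLDN5+ cells.

In these leaflets, the endothelium was supplied as umbilical vein cells, and the iPSC-derived component was cleared of endothelial cells beforehand. There is no endocardial population to separate. Setting f = 1 gives M = V, which is exactly the profile of the coating you want to study.

Go ahead with the ordinary sort. Gate live singlets, collect the CD31+ CD144+ cells, and process stretched and resting leaflets identically. Then compare expression across independent preparations and report it as the response of umbilical vein endothelium to stretch.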